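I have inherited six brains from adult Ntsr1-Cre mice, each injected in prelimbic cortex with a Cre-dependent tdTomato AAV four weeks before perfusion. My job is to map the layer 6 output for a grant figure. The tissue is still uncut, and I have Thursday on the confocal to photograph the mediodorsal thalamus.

Before cutting, I need the founder line, because this driver's layer 6 reputation comes from primary cortex. Prefrontal results differ between labs. GN220 can label relatively few layer 5a neurons with dense nucleus accumbens axons, leaving layer 6 empty. A line listed as GN209 gives mainly layer 6 corticothalamic neurons plus scattered layer 5 cells. Whether founder explains this is untested, so I must check our tissue too. I will counterstain for calbindin and Ctip2, find layer 5a between their bands, and image accumbens alongside thalamus. Thalamic pictures alone could make good injections look failed.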